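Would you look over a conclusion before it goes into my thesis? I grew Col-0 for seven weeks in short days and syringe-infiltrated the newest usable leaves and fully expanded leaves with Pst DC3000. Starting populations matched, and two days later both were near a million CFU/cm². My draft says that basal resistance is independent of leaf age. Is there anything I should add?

Add a coronatine-deficient strain, and make it your primary comparison. Wild-type DC3000 can reach equal numbers even when mature leaves are more resistant. The likely, though unproven, reason is that coronatine suppresses salicylic acid defenses after entry.

1. Choose both ages from the same plants, beyond leaf ten. Young leaves should still be dividing over more than half the blade, which a cyclin B1 reporter can show.
2. Infiltrate an existing mutant and its parent separately at OD600 0.0002 in 10 mM MgCl₂, checking day-zero counts.
3. After 48 hours, harvest eight samples per combination, each containing four discs from separate leaves. Complete three independent experiments.
4. For each strain, calculate D, the young minus mature mean log₁₀ CFU/cm², with its confidence interval. Test the age × strain interaction.

A positive D for the mutant and a near-zero D for the parent indicate mature-leaf resistance that the wild type overcomes. Other groups have had mixed results, so cross-check by measuring PR1 expression 24 hours after spraying water or 50 µM benzothiadiazole. Mature leaves should respond more strongly. For now, claim only equal wild-type growth.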